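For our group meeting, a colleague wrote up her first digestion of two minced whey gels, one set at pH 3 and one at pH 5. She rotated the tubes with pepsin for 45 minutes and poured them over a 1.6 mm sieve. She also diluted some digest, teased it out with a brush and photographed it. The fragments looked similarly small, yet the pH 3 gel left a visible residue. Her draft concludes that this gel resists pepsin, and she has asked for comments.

The conclusion is premature, because the brush may have removed the explanation. Whey mince made at pH 3 is sticky, and its clumps can survive rotation and sit on a sieve that passes equally fine pH 5 mince. Her photographs describe only the fragments inside any clumps.

She should repeat the run with dedicated imaging tubes, pouring each gently into a wide dish and photographing before any other handling. Tilting will show which pieces are attached. With watershed splitting disabled, she should size each attached group as d = 2√(area/π) and report how much of the total area lies in objects above 1.6 mm.

She can then disperse the same sample and compare area-weighted medians, using the pH 5 gel to judge accidental contact. This pairing has not been validated, so she needs replicates to establish its scatter.

She should also photograph the sieve residue before rinsing. If it falls apart into pieces below 1.6 mm, clumping is the likely cause. Any claim about pepsin needs free amino group measurements and digest pH.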